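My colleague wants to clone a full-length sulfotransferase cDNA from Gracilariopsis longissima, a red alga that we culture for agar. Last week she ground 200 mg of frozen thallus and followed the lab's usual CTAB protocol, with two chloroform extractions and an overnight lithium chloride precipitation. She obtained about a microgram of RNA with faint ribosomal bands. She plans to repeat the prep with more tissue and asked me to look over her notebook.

She should change the chemistry before scaling up. CTAB is valuable for brown seaweeds loaded with phenolics, but agar alone does not justify it, and the long procedure is the likely source of her losses. For agar producers, a guanidine and silica prep typically returns at least four times as much, with generally better integrity.

I recommend a standard plant column kit: lyse the same mass straight from frozen, pellet the debris, add ethanol, bind, wash and elute. Because evidence across species is sparse, she should verify yield and ribosomal bands on three portions of one powder.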